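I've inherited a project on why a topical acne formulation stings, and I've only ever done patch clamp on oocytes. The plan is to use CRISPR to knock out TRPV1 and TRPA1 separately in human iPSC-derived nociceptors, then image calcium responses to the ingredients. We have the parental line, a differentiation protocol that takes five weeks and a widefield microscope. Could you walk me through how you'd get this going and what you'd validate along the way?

I'd first check that your parental neurons respond through both channels, because iPSC-derived nociceptors often have weak TRPV1 responses and little or no TRPA1. Differentiate a batch now, confirm peripherin and BRN3A staining, and test 1 µM capsaicin and 50 to 100 µM AITC on separate coverslips, finishing with 50 mM KCl to identify neurons. If responses are scarce, try two to four more weeks of maturation. Failing that, use transfected HEK293 cells or mouse DRG neurons.

For imaging, load 2 µM Fluo-4 AM for 30 minutes, wash for 20 and record at one frame per second, with a minute of baseline and 30 to 60 second applications. Your oocyte perfusion experience will transfer well. Fura-2 is better for comparing lines if you have 340/380 nm excitation.

Screen individual ingredients before editing, using matched vehicle, pH and osmolality, since whole formulations often damage cells. Benzoyl peroxide is a plausible TRPA1 agonist, while acidity and ethanol can engage TRPV1. Check each for fluorescence without cells, and test hits against 1 µM AMG9810 for TRPV1 and 1 µM A-967079 for TRPA1. Acid responses that survive both may come from ASICs.

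For the knockouts, electroporate Cas9 protein with two or three guides tested per gene, targeting an early exon shared by all isoforms. Keep two or three clones with frameshifts in both alleles, plus unedited clones from the same process. Sequence the target and likeliest off-target sites, exclude large deletions, and check karyotype, pluripotency and mycoplasma before banking. Each knockout should lose its own agonist response while retaining the other and KCl, which is better evidence than most TRP antibodies provide.

In mouse neurons, deleting TRPV1 can also weaken some TRPA1 responses while high-dose AITC still works. This varies between labs and agonists and may not hold in human cells, so check each knockout against its antagonist in unedited cells. If TRPV1 deletion removes a response that AMG9810 spares, test for weakened TRPA1 with an AITC dose-response curve before assigning that ingredient to TRPV1.

Compare the percentage responding and response size across at least three side-by-side differentiations, treating the differentiation as your replicate. Allow six to nine months, and start batches every fortnight so that one failure doesn't cost five weeks. If an ingredient activates both channels, add the other antagonist to each knockout.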